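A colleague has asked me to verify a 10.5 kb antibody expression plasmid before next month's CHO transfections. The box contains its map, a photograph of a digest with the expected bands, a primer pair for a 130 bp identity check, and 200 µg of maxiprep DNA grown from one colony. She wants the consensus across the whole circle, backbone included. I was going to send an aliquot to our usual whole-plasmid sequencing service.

Is there any reason to do more? If I had only traces of plasmid, perhaps mixed with cellular DNA, I would need PCR, and back-to-back primers would mask the bases they bind. That is when a close inward-facing pair with PrimeSTAR GXL is useful, since it gives a full-circle product with internal copies of both sites alongside the short fragment.

Here I have 200 µg of purified plasmid. The service can sequence that directly without plasmid-specific primers, so no bases will be replaced by oligos. Amplifying it would add work and an opportunity for polymerase errors.

I will measure the concentration by fluorometry, dilute an aliquot to the provider's specification and submit it. When the data arrive, I will check that the assembly is a circle of about 10.5 kb, that coverage is adequate throughout and that the read lengths fit the expected plasmid. Then I will align the consensus to the map and resolve doubtful differences, especially in homopolymers, by Sanger sequencing. The identity primers can stay in the box.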